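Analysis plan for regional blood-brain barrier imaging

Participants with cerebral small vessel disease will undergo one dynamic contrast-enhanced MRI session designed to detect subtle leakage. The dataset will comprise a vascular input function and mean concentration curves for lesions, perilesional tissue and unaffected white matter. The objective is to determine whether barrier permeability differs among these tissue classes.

The Patlak slope approximates the product of permeability and vessel surface area, so slope differences alone cannot establish altered permeability. We will therefore also report the intercept, plasma volume (vp), by tissue class. Repeated-measures models will estimate slope contrasts before and after adding vp as a covariate, each with confidence intervals.

Because the literature is divided, the direction of lesional and perilesional vp differences will be checked directly. Contrasts abolished by adjustment will not be taken to exclude increased permeability, since lesions with sparser, larger vessels have less surface than their vp implies.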